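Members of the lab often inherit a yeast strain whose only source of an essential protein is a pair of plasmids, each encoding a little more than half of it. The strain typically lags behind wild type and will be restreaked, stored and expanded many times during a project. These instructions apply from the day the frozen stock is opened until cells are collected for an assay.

Needing both halves does not guarantee keeping them separate. Their common sequence can recombine into a whole gene, giving faster cells that need only one plasmid.

1. Revive and restreak on double-dropout plates, so that recombinants lacking either marker cannot grow.
2. Keep that selection in every liquid culture until collection. Even one night in YPD can bring back the intact protein and make assays look falsely normal.
3. Probe each harvest with antibodies to both halves, alongside an intact control. Throw out batches with a full-size band, because doubly marked recombinants can survive selection.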